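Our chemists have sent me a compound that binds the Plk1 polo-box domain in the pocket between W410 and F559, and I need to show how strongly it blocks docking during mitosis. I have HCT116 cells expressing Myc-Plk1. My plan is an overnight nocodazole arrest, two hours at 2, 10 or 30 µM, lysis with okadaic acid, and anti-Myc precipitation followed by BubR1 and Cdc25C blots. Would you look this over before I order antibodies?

Make phosphorylated PBIP1/CENP-U your readout, and add a line expressing compound-resistant Myc-Plk1 F559D. BubR1, and probably Cdc25C, rely on Cdk1 for their docking sites. Such partners can lose between a third and more than half of their signal with no competition, even with nocodazole and okadaic acid. The likely reason is that Plk1 helps keep Cdk1 active. A true 50% block could thus look like 75%. PBIP1 is primed by Plk1 itself.

1. Validate F559D in vitro. It suits your pocket, but confirm that it resists your compound and still binds phosphopeptide. Expect affinity to weaken by a little under twofold. A mutant that cannot bind partners will not serve.
2. Treat both lines side by side with vehicle and each dose, saving some lysate before precipitation.
3. Blot with a PBIP1 antibody that recognizes the phosphorylated forms, using a gel that separates them.
4. Subtract background from the slow-migrating band and divide by precipitated Myc-Plk1 to obtain R. Then F = R(compound) / R(vehicle), and apparent inhibition is 1 − F.
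5. Measure the upper and lower PBIP1 forms separately in the saved lysate. If the upper one weakens, treat more briefly or use less compound. Polo-box ligands can alter kinase activity, and neither steady total PBIP1 nor a clean mutant result proves that priming survived in wild-type cells.
6. Look for F to decline on wild-type bait while remaining close to 1 on F559D. If the mutant is fully resistant, anything it loses reflects indirect or off-target action.
7. If needed, estimate direct inhibition as 1 − F(wild type) / F(F559D). Label this as unvalidated, since it assumes that indirect effects multiply recovery equally in both lines.

This advice rests on narrow evidence, and results elsewhere are mixed, so order the BubR1 antibody too and check whether that partner leaves F559D in your cells. The assay says nothing about phosphorylation-independent partners such as β-catenin.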